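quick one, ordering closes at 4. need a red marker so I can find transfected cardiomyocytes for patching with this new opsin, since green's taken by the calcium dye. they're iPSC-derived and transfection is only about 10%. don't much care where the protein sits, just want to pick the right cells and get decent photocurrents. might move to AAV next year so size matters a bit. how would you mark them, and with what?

Order opsin-P2A-mScarlet-I on a single plasmid, human codon optimised, under CAG or whichever promoter already works in your cells. The marker is bright and fills the cell, so positives are easy to spot, and the new opsin carries only a short peptide, which most opsins tolerate. mCherry is fine if you can get it sooner, though dimmer.

Put the opsin first, remove its stop codon, include the usual short flexible spacer before P2A, and check that everything is in frame. The marker and P2A add about 0.8 kb, so with a 1 kb opsin, a short cardiac troponin T promoter, WPRE and polyA, you'll be comfortably within AAV's 4.7 kb. Skip tdTomato, which is twice the size.

Even a short C-terminal tag can occasionally silence an opsin, so if red cells give little or no current, try it untagged before writing it off. If it needs an untouched C-terminus, use an IRES, accepting dimmer red and about 0.5 kb extra. Cotransfecting untagged opsin with a red plasmid at 3:1 works as a quick test or stopgap, although some red cells won't respond. A fusion is better only if you later need to see trafficking, in which case put the Kir2.1 trafficking signal between opsin and marker to help preserve currents.

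Patch moderately bright, isolated cells 48 to 72 hours after transfection, since coupled neighbours spoil the clamp. Both the marker and calcium dye excitation may activate the opsin, so search with dim light and allow a minute of darkness before recording.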